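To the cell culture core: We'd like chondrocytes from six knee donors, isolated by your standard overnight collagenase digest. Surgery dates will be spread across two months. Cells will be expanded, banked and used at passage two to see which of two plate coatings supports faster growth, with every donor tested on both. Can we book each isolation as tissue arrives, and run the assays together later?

Most people would worry about variation between isolation dates, but each donor supplies both coatings, so that is balanced.

A subtler matter is that cells react to being prepared, and the reaction can be mistaken for their nature. Some cultured astrocytes, for instance, change their calcium responses within minutes of losing serum. Chondrocytes alter hundreds of proteins during digestion, so for measurements meant to represent the joint, we first fix cartilage in 0.1% paraformaldehyde for 2 hours at 4°C.

That error arises only when isolated cells stand in for cells in the tissue. Your question concerns cultured cells themselves, and requires them to divide, which fixed cells cannot do. Digesting unfixed cartilage is the established way to get them. Book each standard isolation as the tissue arrives, then thaw the six lots together and compare coatings within each donor.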